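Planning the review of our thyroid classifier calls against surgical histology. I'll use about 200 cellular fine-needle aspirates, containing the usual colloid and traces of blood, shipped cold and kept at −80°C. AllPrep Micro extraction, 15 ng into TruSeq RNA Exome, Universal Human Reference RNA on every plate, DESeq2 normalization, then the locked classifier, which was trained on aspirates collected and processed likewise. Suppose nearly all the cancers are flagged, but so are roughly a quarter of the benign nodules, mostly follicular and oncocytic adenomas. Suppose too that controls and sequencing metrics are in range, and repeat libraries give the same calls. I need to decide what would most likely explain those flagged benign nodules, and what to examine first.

An expression classifier reads the state of the aspirated cells, whereas histology separates follicular and oncocytic adenomas from their carcinomas by capsular or vascular invasion. An aspirate cannot show that architecture. These adenomas are true neoplasms and can share driver mutations and much of their expression with the corresponding cancers, so a threshold set to catch nearly every cancer will flag some of them.

Could blood RNA be responsible instead? It would need to make up a substantial share of the RNA, beyond what the classifier met in training, and do so preferentially in adenomas. These are cellular aspirates with only traces of blood, and the training samples were collected in the same way, so blood is an unlikely explanation. Normal controls and concordant repeat libraries also argue against processing error.

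The most likely explanation is real biological overlap between benign and malignant neoplasms, giving a specificity of roughly 75% at a highly sensitive cutoff.

I'll first examine the surgical histology of the flagged benign nodules, mixed with correctly called cases and read by pathologists blinded to the calls. They should confirm that the aspirated nodule was the one resected, that its capsule was adequately sampled, and that neither focal invasion nor borderline nuclear features were missed. I'll then plot scores and report specificity by histological subtype. Nodules that remain benign on review will count as false positives of the classifier.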